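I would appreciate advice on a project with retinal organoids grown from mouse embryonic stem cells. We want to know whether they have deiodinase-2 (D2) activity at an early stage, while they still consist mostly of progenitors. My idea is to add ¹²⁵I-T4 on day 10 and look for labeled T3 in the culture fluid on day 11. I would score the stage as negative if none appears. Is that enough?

Add a sonicate assay before scoring anything negative. Human cerebral organoids, at day 20 from male iPSCs under one protocol, have active D2 but release no detectable labeled T3 over a day. That doesn't establish the same behavior in mouse retina, but it is good reason to check.

Divide a single batch. Run your culture experiment on half, and wash and sonicate the rest on ice at a matching age. Give both halves the same T4 and unlabeled T3 concentrations, with outer-ring tracer purified that day and tissue-free blanks. The human sonicate assay works with 0.5 µM T4 and 10 nM T3.

For your sonicates, start by trying 50–100 µg protein with 20 mM dithiothreitol for 1–3 hours at 37°C. Confirm by radiochromatography that product forms linearly, over 80% of the T4 remains, and labeled T3 roughly equals labeled iodide. Multiply twice the blank-subtracted T3 fraction by total pmol T4, then divide by mg protein and hours.

Score the stage as having D2 capacity whenever the sonicate makes T3, even with nothing in the culture fluid.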